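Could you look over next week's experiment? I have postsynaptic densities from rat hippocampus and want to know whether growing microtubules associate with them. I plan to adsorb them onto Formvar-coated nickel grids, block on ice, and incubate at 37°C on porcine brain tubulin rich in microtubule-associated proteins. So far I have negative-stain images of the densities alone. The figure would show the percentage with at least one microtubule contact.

That percentage could credit the densities with microtubules that are really stuck to the film. Formvar blocked only on ice can remain adhesive at 37°C, so the essential change is a second block at that temperature. Warming may expose fresh sites, which prewarming in plain buffer would leave uncovered.

Adsorb your densities on ice for 10–15 minutes. Still on ice, give them 10 minutes on 10% normal goat serum in 20 mM Tris-buffered saline, pH 7.5, then 3 minutes on 5% bovine serum albumin in that saline. Rinse with cold tubulin buffer (80 mM PIPES, pH 6.9, 2 mM MgCl₂, 0.5 mM EGTA).

**Now block with 10% goat serum for 15 minutes at 37°C.** Include protease inhibitor cocktail at 1:100 in both serum blocks to protect the densities. Rinse briefly to limit carryover.

Float the grids on cold 2 mg/mL tubulin with 1 mM GTP and 5% glycerol, and move them to a humid chamber at 37°C. After about 5 minutes, before fields become crowded, fix in 1% glutaraldehyde for 5 minutes at room temperature, rinse, and negatively stain.

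The evidence for this block is mostly qualitative and its mechanism is unproven, so check it before scoring. Count microtubules in random fields of sample-free grids given no block, the cold blocks, or cold and warm blocks. The first confirms polymerization, the second shows your original plan's background, and the third should be almost empty. If it is not, lengthen the warm block and retest.

Image tubulin alone, since it can contain meshes resembling densities, and set a size cutoff from those, starting near 200 nm. Inspect densities given only GTP for damage. Finally, compare your contact fraction with that of size-matched latex beads blocked identically. An excess supports association, though it cannot separate capture from nucleation.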